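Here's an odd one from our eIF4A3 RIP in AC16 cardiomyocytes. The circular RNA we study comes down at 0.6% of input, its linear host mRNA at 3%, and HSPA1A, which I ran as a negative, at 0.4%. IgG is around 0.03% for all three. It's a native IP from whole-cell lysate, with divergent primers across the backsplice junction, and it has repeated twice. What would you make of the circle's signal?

I would read the circle as probably bound, at twentyfold over IgG, though less than its host at a hundredfold. Being close to HSPA1A doesn't make it background, because eIF4A3 can also bind intronless mRNAs weakly, so HSPA1A's thirteenfold may be real too. That binding varies with transcript and protocol, and IgG cannot reveal antibody cross-reactivity, so repeat the IP after confirmed eIF4A3 knockdown. Normalize each condition to its own input and see whether circle and HSPA1A recovery fall.

There are three readings worth considering, likeliest first.

1. The circle has real but low occupancy. A circle with one or two junctions has fewer places for an exon junction complex than a long, multi-exon host. Compare it with a short spliced mRNA with a similar junction count, over at least three independent IPs. Washing in 300 mM NaCl should lower background while preserving assembled complexes.
2. It carries little or no eIF4A3 and comes along nonspecifically. Suspect this if its recovery survives knockdown or washes away while the host's holds. Run three or four more intronless transcripts on your existing cDNA, with no-RT controls. This is the quickest test, and any that sit near IgG argue against general stickiness.
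3. eIF4A3 binds the precursor. If your hypothesis concerns circle formation, backsplice primers would miss that interaction. Use nuclear extract and primers in the flanking introns.

Also confirm the product by Sanger sequencing and RNase R resistance in input RNA, if you haven't already. With the host recovering fivefold better, a little mispriming on linear RNA could inflate the circle's signal.

If binding is central to your story, use RNase footprinting RIP with a short amplicon spanning the backsplice and the expected binding site about 24 nucleotides upstream. Keep digestion partial so that the junction survives, since only junction-spanning fragments distinguish circle from host. Otherwise, report percent input alongside IgG for all three, describing the circle as enriched over IgG and HSPA1A as an intronless comparison with similar recovery.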